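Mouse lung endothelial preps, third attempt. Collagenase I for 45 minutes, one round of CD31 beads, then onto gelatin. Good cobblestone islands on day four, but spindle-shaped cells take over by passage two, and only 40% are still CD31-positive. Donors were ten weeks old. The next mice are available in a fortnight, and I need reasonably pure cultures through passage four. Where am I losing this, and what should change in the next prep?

You're most likely losing it to fibroblasts and other mesenchymal cells that come through the single sort and outgrow the endothelium. The main change is to add a second sort before they take over.

Next time, triturate the digest well and filter through 70 and then 40 µm strainers, since clumps carry contaminants onto the beads. Wash the bound cells about five times. At the first passage, around days five to seven, re-sort with ICAM-2 (CD102) beads, as that epitope tolerates trypsin better than CD31. Don't wait for confluence if spindle cells are spreading.

Growth conditions are the next suspect. Use DMEM with 20% FBS, 50 to 100 µg/mL endothelial growth supplement and 100 µg/mL heparin, pool two or three mice, and split no harder than 1:2. Adults are workable, but pups around a week old expand better if your question allows it.

Less likely, the endothelial cells themselves are turning mesenchymal. Stain your current culture for VE-cadherin and alpha-SMA or PDGFR-beta. Separate populations favor contamination, while many double-positive cells suggest transition, in which case try 5 to 10 µM SB431542, provided you aren't studying TGF-beta signaling.

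Use the fortnight to rehearse the second sort on your 40% culture, which may also rescue it. Check CD31 at each passage, re-sort below about 90%, and fall back on FACS for CD31-positive, CD45-negative cells if beads aren't enough.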